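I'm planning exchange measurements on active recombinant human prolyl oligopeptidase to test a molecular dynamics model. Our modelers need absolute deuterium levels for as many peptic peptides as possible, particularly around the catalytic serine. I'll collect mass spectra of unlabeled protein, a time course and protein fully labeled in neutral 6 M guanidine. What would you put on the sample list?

List two fully labeled controls, one with an active-site inhibitor such as KYP-2047 and one with matching solvent. Your enzyme loses some proline- and alanine-containing peptides in that denaturant, so a lone control would leave them without back-exchange values. How many the inhibitor recovers isn't established, so compare both with the unlabeled protein. The catalytic serine peptide goes undetected during labeling with a covalent inhibitor bound, and may do so here too. Take its mass from the solvent control if present, and take any restored peptides from the inhibited control.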